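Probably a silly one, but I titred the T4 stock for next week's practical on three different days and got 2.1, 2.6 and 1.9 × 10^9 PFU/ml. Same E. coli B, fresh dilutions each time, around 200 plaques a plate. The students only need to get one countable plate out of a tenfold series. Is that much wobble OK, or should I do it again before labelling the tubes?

That much wobble is fine, and there's no need to titre it again. Your three results average 2.2 × 10^9 PFU/ml and all fall within 20% of that. Counting 200 plaques gives about 7% standard deviation from chance alone, and pipetting a dilution series on different days easily accounts for the rest. It's tiny beside the tenfold steps the students will be making.

For next week, I'd do the following.

1. Label the tubes 2.2 × 10^9 PFU/ml with the date, and keep them at 4 °C in the dark. T4 will hold its titre comfortably until the practical.
2. Have the students plate 100 µl of the 10^-5, 10^-6, 10^-7 and 10^-8 dilutions. The 10^-6 plate should give about 220 plaques and the 10^-7 about 22, with the outer two covering a tenfold slip either way. If plates are short, drop the 10^-8.
3. Use the same E. coli B, media and incubation conditions as you did for your titres, since you know they work. One lawn without phage will show the class what to compare their plates against.
4. Hold the top agar at about 48 °C and have students take out one tube at a time, because it sets quickly on the bench. Plates that are dry and at room temperature help prevent lumpy lawns and smeared plaques.

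Remind them to mix each tube and change tips at every step, as carryover can throw a count much further than the variation you've seen. If anyone's answer comes out ten times too low, check whether they forgot to divide by the 0.1 ml plated.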